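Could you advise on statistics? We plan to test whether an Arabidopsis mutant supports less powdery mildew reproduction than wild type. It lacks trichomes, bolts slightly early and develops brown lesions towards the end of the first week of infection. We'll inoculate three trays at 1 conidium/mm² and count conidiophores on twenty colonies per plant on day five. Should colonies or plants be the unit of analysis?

Before choosing a unit, notice that your measurement ends before your mutant visibly responds. A cutoff suited to quick responders undervalues slow ones, however the numbers are analysed. Touch-insensitive worms, for example, stay clumped after washing while normal worms head for an odour, so a fixed-length test probably understates their attraction.

Your late starter is the host. Day-five colonies will probably still sit on living tissue, and you could report no resistance, with tight confidence intervals, in a plant that later restricts sporulation severalfold.

Resistance tied to delayed necrosis probably depends on inoculum density, as heavier doses can hasten lesions. Make your main test about 100 conidia/mm², harvested on day seven, and keep the sparse assay as a comparison. Take one leaf from each of at least ten plants per genotype, and count five random fields of about 0.16 mm², including necrotic ones. Divide each leaf's total by the area counted, and analyse conidiophores per mm² with the plant as your replicate.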